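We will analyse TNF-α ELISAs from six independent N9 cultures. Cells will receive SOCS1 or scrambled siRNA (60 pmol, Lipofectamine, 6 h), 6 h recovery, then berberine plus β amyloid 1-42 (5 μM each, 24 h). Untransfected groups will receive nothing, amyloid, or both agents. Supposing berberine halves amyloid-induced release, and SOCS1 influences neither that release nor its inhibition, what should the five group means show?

We will read the untransfected groups first. Amyloid alone should raise TNF-α above the untreated baseline, and adding berberine should remove half of that increase. Each of the six cultures will contribute one value per condition, and comparisons will be paired within culture.

Microglia can respond to lipid-delivered RNA, and six hours of recovery may not let that response subside completely. Could it make SOCS1 knockdown appear to block berberine? It could if we judged the knockdown against untransfected cells, but our comparator is the scrambled group, which receives the same lipid, amount of RNA and timing. A general response to transfection would raise both groups together. A false SOCS1 effect would require one duplex to be appreciably more stimulatory than the other, and we have no particular reason to expect that. Any shared rise will also be visible when we compare the scrambled group with untransfected cells given both agents.

The test of SOCS1 involvement is therefore the difference between the two siRNA groups, reported with its confidence interval. If SOCS1 were needed for the inhibition, its knockdown would push TNF-α above the scrambled value, towards the amyloid-only level. Under our supposition, it affects neither the release nor the inhibition, so that difference should be close to zero.

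For illustration, if untreated cells release 20 units and amyloid raises this to 100, untransfected cells given both agents should release about 60. The scrambled and SOCS1 groups should also be near 60, or somewhat higher together if transfection adds some release. The five means should thus show a low baseline, a high value with amyloid alone, and three reduced values with berberine, with no difference between SOCS1 and scrambled siRNA beyond sampling variation.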